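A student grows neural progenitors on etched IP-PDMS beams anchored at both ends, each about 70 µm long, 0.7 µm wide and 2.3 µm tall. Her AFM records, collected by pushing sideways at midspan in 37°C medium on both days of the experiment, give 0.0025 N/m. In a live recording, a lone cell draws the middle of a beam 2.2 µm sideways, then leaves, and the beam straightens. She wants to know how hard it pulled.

**Question 1. A hasty answer of 0.9 nN would understate the pull sixfold. Where does it go wrong?**

It applies a correction meant for stiffness measured in air. Immersion alone can make such beams about six times less stiff, with little further change from warming or two days in medium. Her records were collected in medium, so they already include that change. The ordinary calculation holds: F = kδ = 2.5 nN/µm × 2.2 µm = 5.5 nN.

**Question 2. How would a classmate reproduce the measurement?**

He should print beams near the substrate edge and mount the substrate at 90°, so that the AFM pushes across their thin width. He needs a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet beam stiffness. In liquid, he records slow curves on rigid substrate and at midspan, then divides the rigid slope by the beam slope to get S. With cantilever tilt θ, the stiffness is k = k_c/[(S − 1)cos²θ].

He repeats this in warm medium over the culture period. He also checks linearity out to the cells' deflections, using the measured curve if it bends, since forces beyond the tested range are extrapolations. Finally, he images live samples, because fixing and drying can distort beams, and confirms that each beam carries one cell and recoils afterward. He can treat a central contact as a point load, but must allow for greater stiffness near the anchors.

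**Question 3. Should she lower her answer if k = 192EI/L³ predicts a softer beam?**

No. Even wet beams of this kind can be three to eight times stiffer than models without prestress predict. Tension from shrinkage is a plausible but untested reason. Such models should neither replace her measurement nor supply a large-deflection multiplier for it. Assuming a linear response, she reports 5.5 nN.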